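An immunoblot is supposed to tell you whether cells make a protein. But the junction protein claudin-23 can appear far above its expected position, probably as a detergent-resistant assembly. Dismiss that band and you report nothing there. You recognise it by its loss when expression is suppressed, a test independent of size.

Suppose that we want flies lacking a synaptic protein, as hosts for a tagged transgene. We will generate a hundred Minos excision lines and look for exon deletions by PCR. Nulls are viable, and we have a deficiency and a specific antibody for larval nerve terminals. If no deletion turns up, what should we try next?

Again, size is deciding what counts, and genuine cases of unexpected size get overlooked. The line with an ordinary PCR product is our dismissed band. Starting afresh might mean abandoning the very host we need.

Minos can leave completely, sparing every exon, and the line can still lack detectable protein. We know this from a single allele, possibly regulatory, so success isn't assured. Still, go back and stain all hundred lines beside positive and null controls, and next time stain first. Don't discard any, or use one as a control, because its band looks normal. Cross weak stainers to the deficiency, and where complementation fails, sequence the whole gene with its introns.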